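Skimming a crystallographic fragment screen, I would have read a long event list as plenty of binding. Yet an event is only density that differs from the average crystal, and loose protein loops generate those with nothing bound. Counting every oddity is unsafe until one knows how often blanks produce them.

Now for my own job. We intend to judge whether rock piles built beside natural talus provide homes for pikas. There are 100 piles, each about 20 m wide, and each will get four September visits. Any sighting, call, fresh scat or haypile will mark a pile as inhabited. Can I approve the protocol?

We would also be counting every signal without knowing our background, and each extra look gives a blank another chance to pass. Uninhabited piles are my unbound crystals. Calls from the neighbouring talus and leftovers from past tenants are my loose loops. We would overstate the project's success.

I have no guaranteed blanks like solvent-only crystals, so I must work from guaranteed positives. Before approving, I'll require a separate record for each sign and a grade for each observation. Fresh, mucus-bound pellets or a confident sighting on the pile will be unambiguous. Calls will be ambiguous, as will loose fresh pellets or hay found alone. I'll fit sign-specific true and false detection probabilities, setting false detection to zero for the unambiguous grade. If confirmations are scarce, I'll simplify the model and test its sensitivity to the priors.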